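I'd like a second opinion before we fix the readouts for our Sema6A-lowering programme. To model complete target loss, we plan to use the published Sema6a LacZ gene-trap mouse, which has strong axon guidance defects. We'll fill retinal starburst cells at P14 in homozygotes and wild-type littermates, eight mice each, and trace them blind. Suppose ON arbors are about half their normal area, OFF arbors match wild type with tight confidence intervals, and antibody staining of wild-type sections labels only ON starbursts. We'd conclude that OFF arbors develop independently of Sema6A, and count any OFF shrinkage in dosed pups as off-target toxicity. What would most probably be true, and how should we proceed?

Normal OFF arbors could mean that these cells do not need Sema6A, or that the mutant retains enough to support them. Blind tracing, littermates and tight intervals make a missed large effect unlikely, and the ON defect shows that the method detects shrinkage at P14. The inference therefore rests on whether the allele really removes all function.

A gene trap intercepts splicing while leaving the coding exons in the genome. Splicing around the insertion can yield some normal transcript, to a degree that may vary between cell types. Strong guidance defects and halved ON arbors show that function falls below what those processes need, but a less demanding process could still be spared.

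The staining seems to offer independent support, yet it could mislead in the same direction. OFF cells might express Sema6A below the antibody's detection limit and need only that little. They also express its receptor, plexin A2, so they could respond to protein supplied by neighbours without making any themselves.

The best supported reading is that OFF arbors are less sensitive than ON arbors to this allele. Residual function hiding an OFF requirement is a substantial risk, although these data cannot establish it. If so, an effective drug could shrink OFF arbors through its intended target and be wrongly rejected as toxic.

Before fixing that rule, repeat the P14 fills in a Sema6a deletion allele that removes essential coding sequence, with loss of functional transcript and protein verified in retina. Keep ON area as the efficacy readout, and meanwhile record OFF shrinkage as possibly on target. It should count as evidence of off-target toxicity only if OFF arbors remain normal in the verified null.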